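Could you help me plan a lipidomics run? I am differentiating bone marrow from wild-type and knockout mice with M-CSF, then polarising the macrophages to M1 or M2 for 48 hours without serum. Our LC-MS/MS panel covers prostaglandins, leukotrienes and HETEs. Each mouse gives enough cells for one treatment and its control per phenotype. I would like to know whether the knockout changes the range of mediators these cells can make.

A hasty experiment could report that both genotypes lack products they are quite able to make. The customary trigger, 2.5 µM ionophore A23187 for 15 minutes, can be weak in polarised mouse marrow macrophages, leaving minor mediators undetected. Spend your one treatment on Staphylococcus aureus-conditioned medium, which tends to give substantially more COX and 5-, 12- and 15-LOX products.

1. Match the genotypes by sex, since female cells may yield roughly three to five times more mediators.
2. Obtain one batch of sterile conditioned medium for the whole project. If none is available, grow a laboratory strain at biosafety level 2 in brain heart infusion broth for 18 hours at 37 °C with shaking. Spin at 3,400 × g for 10 minutes and filter the supernatant at 0.22 µm.
3. Replace the medium in each well of a six-well plate with 1.5 mL PBS containing 1 mM calcium chloride.
4. Add 15 µL conditioned medium (1% v/v) and incubate for 3 hours at 37 °C. Give each phenotype's control 1% uninoculated broth, and include a stimulus blank without cells.
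5. Collect each supernatant into 3 mL ice-cold methanol with deuterated standards. Check the remaining cells' viability and measure their protein.
6. Keep the samples at −20 °C for more than 2 hours, then centrifuge, acidify and extract on C18 for LC-MS/MS.
7. Confirm induction for each product class by dividing the protein-normalised stimulated amount by the corresponding control amount.

Results differ between laboratories, so try this on a wild-type culture first, and adjust dose and time if induction is poor or cells are lost. The evidence is limited, and the longer incubation may account for some of the advantage. Finally, low 12/15-LOX output from M2 cells need not mean failure, because Alox12 and Alox15 transcripts can remain undetectable after IL-4.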